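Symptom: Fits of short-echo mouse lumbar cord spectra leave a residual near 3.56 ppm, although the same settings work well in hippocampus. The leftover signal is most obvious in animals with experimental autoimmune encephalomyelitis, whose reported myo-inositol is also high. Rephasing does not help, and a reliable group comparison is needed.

Likely cause: The basis lacks glycine, which appears to be the main contributor at this position in lumbar grey matter. The software inflates myo-inositol to cover the missing singlet. Manual integration will not help, because the signals overlap.

Fix: Make glycine a permanent part of your sequence-matched cord basis, alongside myo-inositol. Set the upper fitting limit to 4.2 ppm to include the latter's 4.06 ppm resonance. Use consistent grey matter voxels, and at 9.4 T reject water lines wider than about 28 Hz.

Verification: Residuals between 3.45 and 3.65 ppm should shrink clearly in cord but hardly at all in hippocampus. Confirm with phantoms and a few acquisitions near 30 ms, where coupling suppresses myo-inositol and glycine remains visible.

Reporting: Myo-inositol may now miss the 15% Cramér-Rao cutoff in most mice. Do not remove glycine to rescue it. Give each group's passing count and call the myo-inositol change undetermined. Provided creatine is stable against water, a raised peak ratio probably reflects glycine. Gliosis may be present, but showing it takes separate evidence such as histology.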